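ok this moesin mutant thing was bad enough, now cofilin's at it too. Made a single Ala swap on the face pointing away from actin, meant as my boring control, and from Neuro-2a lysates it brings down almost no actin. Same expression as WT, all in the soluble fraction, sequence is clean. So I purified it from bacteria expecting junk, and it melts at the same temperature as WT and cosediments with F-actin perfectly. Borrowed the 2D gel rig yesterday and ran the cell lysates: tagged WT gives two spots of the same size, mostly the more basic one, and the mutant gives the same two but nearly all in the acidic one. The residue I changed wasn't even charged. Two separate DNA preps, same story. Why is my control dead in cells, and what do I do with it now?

Your mutant is very probably hyperphosphorylated on Ser3. That blocks actin binding, gives an acidic spot of the same size and doesn't happen in bacteria. Most likely you've hit a surface needed for dephosphorylation, with Slingshot the first suspect and chronophin next. Alternatively, you've made a better LIM kinase substrate.

1. Blot both lysates for phospho-Ser3 cofilin, comparing the tagged bands. Lambda phosphatase (30 minutes at 30°C, with manganese and no inhibitors) should collapse the acidic spot into the basic one.
2. Add S3A to your mutant and compare it with S3A alone. Restored pull-down shows that phosphorylation explains the defect. If the acidic spot persists, identify the modification by mass spectrometry.
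3. To separate the causes, treat cells with a LIMK inhibitor, such as 3 µM LIMKi3, and follow phospho-Ser3 over an hour. Slower loss than WT points to the phosphatase, and endogenous cofilin provides a control in every lane. Confirm with your purified proteins by comparing phosphorylation by LIMK1, then dephosphorylation by SSH1 with F-actin present.

Retire it as a control and try two or three substitutions on another patch, checking their phospho-Ser3 first. Do keep it, though, because you may have found a regulator's docking site. Moesin is also controlled by phosphorylation, so check Thr558 on that mutant.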